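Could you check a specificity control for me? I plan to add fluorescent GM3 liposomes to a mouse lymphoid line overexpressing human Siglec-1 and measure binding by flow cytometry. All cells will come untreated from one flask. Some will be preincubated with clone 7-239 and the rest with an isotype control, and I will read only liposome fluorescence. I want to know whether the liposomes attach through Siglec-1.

Your control is sound. Clone 7-239 can mislead when its staining is used to compare receptor levels between differently sialylated samples, because surface sialic acids hinder its binding on this line. You are using it only as a blocker on untreated cells, and it does block Siglec-1 on those.

Titrate the antibody, preincubate, add the liposomes, then wash and acquire. Keep the isotype control at the same concentration. Go ahead with 7-239, and attribute the binding lost relative to that control to Siglec-1.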